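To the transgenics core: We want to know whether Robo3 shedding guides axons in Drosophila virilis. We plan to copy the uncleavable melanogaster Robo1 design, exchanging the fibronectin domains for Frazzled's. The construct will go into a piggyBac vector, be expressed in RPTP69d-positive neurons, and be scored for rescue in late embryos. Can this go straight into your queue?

Reply: Your conclusion would rest on one variant whose selectivity is assumed. Activities that occupy the same part of a protein tend to be lost together. In HIV antibody mapping, a mutation that adds a sugar to cover one site also blocks antibodies to the next, inflating the first site's importance.

Here the intended target is cleavage, and the bystander may be binding to RPTP69d, which increases Robo3 at the surface. Failed rescue could then make shedding look essential when it isn't.

In cultured cells, melanogaster Robo3 with this swap is cut as usual and no longer detectably binds RPTP69d. For virilis that is only a suspicion, so please check both in cells first. Map the cut by blotting lysate and medium from receptor tagged at both ends, then build small alterations nearby. We'll queue those with reduced cleavage, intact Slit and RPTP69d binding, and a normal rise in surface-to-total ratio when RPTP69d is added.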